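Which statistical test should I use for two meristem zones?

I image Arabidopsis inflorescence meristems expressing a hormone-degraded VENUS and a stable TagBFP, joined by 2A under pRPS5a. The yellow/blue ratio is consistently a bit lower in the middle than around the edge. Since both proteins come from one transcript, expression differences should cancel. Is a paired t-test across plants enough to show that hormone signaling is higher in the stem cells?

Best answer: A paired test can establish that the dip exists, but you would expect one even if the hormone did nothing. With this promoter and fluorophore pair, a construct lacking any degron also has a lower ratio in the middle. Why is unsettled, but equal production evidently does not guarantee a constant fluorescence ratio.

What you should test is whether your dip exceeds that background. Grow a nondegradable version with the same promoter, fluorophores, linker and localization, and check that it is expressed in the meristem. Image it alongside the sensor, using identical settings and the same cell layer, and map both.

Work out center/periphery for every plant's yellow/blue ratio, then calculate Q = sensor mean/control mean. Resample whole plants from each line to get a bootstrap confidence interval. If Q is convincingly under one, you have support for higher central signaling. Also confirm that added hormone lowers the ratio only in the sensor.

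Your stem cells may really signal more. Without the control, though, describe the dip and leave its interpretation open.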